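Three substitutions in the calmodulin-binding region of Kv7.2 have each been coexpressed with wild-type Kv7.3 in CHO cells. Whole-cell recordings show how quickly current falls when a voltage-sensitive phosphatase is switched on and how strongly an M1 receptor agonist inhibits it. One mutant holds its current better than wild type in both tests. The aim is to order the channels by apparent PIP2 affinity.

Consider a simplified site with resting occupancy θ = P/(P + K), where P is the PIP2 level and K = koff/kon. After abrupt depletion, occupancy falls at rate koff. Now suppose a mutation divides koff by three and kon by twelve. The channel loses lipid three times more slowly, although K has quadrupled. Both of your tests could therefore rank it backward.

Resting current avoids this dependence on speed. If current follows occupancy, saturating PIP2 multiplies it by 1/θ = 1 + K/P, so weaker binders gain more.

Accordingly, express each heteromer with and without the PIP2-synthesizing kinase PIP5K, holding channel DNA and subunit ratios constant. At +40 mV, calculate F = mean current density with PIP5K / mean density without it. Larger F suggests lower apparent affinity. Bootstrap the differences and leave unresolved pairs tied. Check surface expression, and list incompletely rescued mutants separately. Report decay as a kinetic property.

Slow exchange remains a hypothesis, and rescue cannot distinguish binding from gating, so confirm key rankings with diC8-PIP2 titrations in excised patches.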